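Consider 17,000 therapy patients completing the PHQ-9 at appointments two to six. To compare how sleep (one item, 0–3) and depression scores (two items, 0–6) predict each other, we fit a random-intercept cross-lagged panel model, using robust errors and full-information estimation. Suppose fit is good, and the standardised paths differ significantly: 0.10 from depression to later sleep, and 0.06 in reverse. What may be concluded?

The two scores predict each other weakly within patients, and the depression score is the somewhat stronger predictor. When a patient's depression is one within-person standard deviation above their expected level, their next sleep score is about 0.10 standard deviations worse, allowing for current sleep. The corresponding figure from sleep to depression is 0.06.

One might wonder whether depression wins merely because its 0–6 scale has more variance than the 0–3 sleep item. That would matter for raw coefficients, which depend on the units. These paths are standardised, however, so each has already been rescaled by the standard deviations of its predictor and outcome. Doubling every sleep score to give it a 0–6 range would leave both figures exactly as they are.

The random intercepts separate out stable differences between patients, and 17,000 people provide enough precision to detect a gap of only 0.04. The finding is thus a small, two-way predictive relationship between these scores as measured, with a modest asymmetry favouring depression.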